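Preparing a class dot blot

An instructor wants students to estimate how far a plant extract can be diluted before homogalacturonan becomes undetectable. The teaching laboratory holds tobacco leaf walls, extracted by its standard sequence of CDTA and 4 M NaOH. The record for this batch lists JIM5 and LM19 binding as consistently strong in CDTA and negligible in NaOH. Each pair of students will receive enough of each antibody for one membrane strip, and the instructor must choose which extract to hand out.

The batch record already locates the homogalacturonan signal in CDTA, and that settles the choice. Omitting the alkali extract causes trouble in spikemosses, where pectin epitopes emerge mainly in NaOH and JIM5 still binds despite ester removal. It is also a gamble with untested tissue. This tobacco has been checked in both extracts, including with LM19, which would reveal unesterified polymer in the alkali fraction. The instructor should therefore hand out the CDTA extract. Students spot serial dilutions, probe with each antibody and record the last dilution visible above a solvent blank.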